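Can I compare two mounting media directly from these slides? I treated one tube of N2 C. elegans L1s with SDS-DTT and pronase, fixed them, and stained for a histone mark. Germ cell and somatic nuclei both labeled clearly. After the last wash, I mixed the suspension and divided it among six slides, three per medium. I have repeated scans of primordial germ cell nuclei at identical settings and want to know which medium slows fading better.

Worm strains can differ widely in how quickly pronase makes their L1s permeable, from about 7 minutes to 30, with an occasional strain resisting even that. This matters when separately digested strains are compared, because weak fluorescence may reflect poor antibody access. In that setting, you would watch each tube and stop it as fragments and single cells began to increase.

Your larvae all came from one strain in one tube, and you divided them after staining. Both media therefore received the same digested population, and you can go ahead with an ordinary bleaching comparison.

For each nucleus, subtract local background from its mean intensity in every frame, then divide by the corrected value in the first frame. Average the nuclei within each worm and the worms within each slide. Plot the fraction remaining against scan number, and compare the media after the same number of scans, treating slides as replicates. Check starting brightness too, because some antifade media dim certain dyes. Choose the medium that retains more signal while starting bright enough for your imaging.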